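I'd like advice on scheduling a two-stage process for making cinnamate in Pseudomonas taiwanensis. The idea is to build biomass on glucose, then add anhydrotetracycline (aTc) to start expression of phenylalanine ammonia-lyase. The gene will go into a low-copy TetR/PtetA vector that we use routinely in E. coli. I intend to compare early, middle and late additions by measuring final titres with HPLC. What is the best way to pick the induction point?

A final titre adds up production over the whole time that the enzyme is present. Your three schedules test different starting times only if the cells wait for aTc to make it. If they express it from inoculation, you could get three similar titres and wrongly conclude that staging has no benefit.

Good behaviour in E. coli doesn't exclude this. In an EM42 derivative of P. putida, a TetR/PtetA cassette that E. coli regulates is on nearly regardless of aTc, despite a low-copy backbone. The picture changes from lab to lab, with other Tet designs giving anywhere from about twofold to several hundredfold induction in P. putida, some under the same name. None of that tells us what your vector does in P. taiwanensis, so I would begin as follows.

1. Put GFP where the lyase will go, leaving the cassette and backbone unchanged.
2. Transform your production strain and E. coli, and pick three independent transformants of each. Prepare empty-vector cells of both.
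3. Split the growing cultures and incubate for 2 h with or without 0.5 µM aTc. Use your production medium for P. taiwanensis.
4. Measure fluorescence by cytometry or per OD, and subtract each host's empty-vector value.
5. Divide induced by uninduced. E. coli should respond, which shows that the plasmid and aTc stock are sound.
6. Look at the uninduced P. taiwanensis signal itself. It should be close to background. Bright cells mean an unreliable off state, and bright cells with a ratio around 1 mean continuous expression.

Continuous expression might still make plenty of cinnamate, but it cannot give you a separate growth stage. In that event, swapping or retuning the regulator is worth a try, with the same test to show whether it helped. Run the early, middle and late comparison with the first version that stays dark until induced and then turns bright.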